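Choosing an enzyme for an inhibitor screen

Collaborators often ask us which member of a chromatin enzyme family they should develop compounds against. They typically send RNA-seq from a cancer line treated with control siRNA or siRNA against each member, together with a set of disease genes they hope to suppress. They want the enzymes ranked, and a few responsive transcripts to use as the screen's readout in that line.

1. Examine the controls before ranking anything. An siRNA against an absent enzyme can suppress disease genes through off-target effects, directing a whole screen at a protein the cells lack.

2. Compute each enzyme's share of the protein-coding total, multiply by 1,000,000, and compare with TBP. Query values below about 1, preferably in a second dataset too. Avoid percentiles, because nearly silent genes still outrank many others.

3. Make no exceptions for well-known enzymes. NSD1 has published phenotypes in HepG2, where TBP mRNA nevertheless exceeds it by roughly a hundred times or more.

4. Request RT-qPCR and westerns from the screening stock, with an expressing line and a control omitting reverse transcriptase. This step matters most, because stocks can differ and low RNA does not prove protein is absent. Accept a correctly sized band that vanishes on knockdown.

5. Report undetectable enzymes as untestable in this line, since they may matter in cells that express them.

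6. Rank only enzymes depleted from a measurable baseline. Verify readout transcripts by independent siRNAs or rescue, because every compound will be judged on them.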